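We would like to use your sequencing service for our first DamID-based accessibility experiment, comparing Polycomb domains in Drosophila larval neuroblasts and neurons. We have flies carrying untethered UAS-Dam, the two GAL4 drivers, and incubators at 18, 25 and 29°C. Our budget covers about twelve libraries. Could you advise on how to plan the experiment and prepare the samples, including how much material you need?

I'd use two cell types with four biological replicates each, keeping four libraries for a pilot and no-Dam controls. Untethered Dam itself reports accessibility, as in CATaDa.

- Check that your construct is the low-expression Targeted DamID version, since ordinary UAS-Dam can be toxic and saturate methylation.
- Add tub-GAL80ts so neurons don't inherit earlier methylation. Rear at 18°C, then shift to 29°C for 12 to 24 hours, matching stage and duration.
- Start with about 30 to 50 brains per replicate. Extract DNA gently, then digest with DpnI, ligate adaptors, digest with DpnII and amplify.
- Aim for 1 µg of purified product, and confirm submission requirements before shipping. Shear it and remove the adaptors before library preparation.

Plan on 20 million reads each, and define Polycomb domains using published H3K27me3 maps.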